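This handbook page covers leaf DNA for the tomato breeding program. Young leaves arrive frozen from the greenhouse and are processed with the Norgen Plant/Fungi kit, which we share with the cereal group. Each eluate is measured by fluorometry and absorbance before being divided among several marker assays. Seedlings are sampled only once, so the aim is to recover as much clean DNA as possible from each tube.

1. Grind up to 100 mg of frozen leaf finely, so that the cells are well broken.
2. Vortex for 20 seconds in 500 µL Lysis Buffer L plus 1 µL RNase A to disperse the powder.
3. **Incubate for 10 minutes at about 25°C, in place of the kit's 65°C.** Invert two or three times. Tomato typically gives around one and a half times the DNA this way, possibly because heat extracts contaminants that impair silica binding. Avoid colder conditions, since CTAB may precipitate.
4. Mix with 100 µL Binding Buffer I, ice for 5 minutes, and spin through the filter column at 20,000 × g for 2 minutes to clear debris. Follow the kit thereafter.
5. Normalize from individual readings, because the gain varies. A260/A230 should be near 2.0–2.2.
6. Validate new species, kits or older leaves on about ten split powders at both temperatures, because the supporting evidence is narrow. Cereals and SDS-based kits start at 65°C, as omitting heat may reduce their yield.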